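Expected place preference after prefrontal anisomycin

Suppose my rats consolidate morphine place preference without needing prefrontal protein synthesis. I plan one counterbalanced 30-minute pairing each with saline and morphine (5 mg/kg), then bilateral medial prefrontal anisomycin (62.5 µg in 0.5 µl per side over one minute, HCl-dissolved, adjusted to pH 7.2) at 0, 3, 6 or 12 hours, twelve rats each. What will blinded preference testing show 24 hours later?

If consolidation doesn't need prefrontal protein synthesis, any loss of preference would have to come from something else the infusion does. The main candidate is the dose. Your solution is about 0.47 M, and anisomycin at such concentrations can suppress local neural activity for hours and stress the tissue. To abolish preference, though, the rats would have to depend on prefrontal activity during that window, or remain substantially impaired at testing. Your premise doesn't exclude either, but the amygdala, hippocampus and accumbens remain available to support a simple place association, and acute suppression should have largely faded a day later. The 12-hour group is most exposed if you time the test from conditioning, because it gets only 12 hours to recover.

The infusion could also be unpleasant enough to devalue the chamber just visited, mainly in the 0-hour group. However, it comes after the rats have left that chamber, the solution is neutralised, and the total of 125 µg is roughly 0.4 mg/kg, far below the systemic doses used to produce amnesia. An aversion large enough to cancel morphine reward seems unlikely.

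A single pairing also gives a fairly modest preference. Morphine at 5 mg/kg can support one-trial conditioning, but individual scores will overlap, so one group narrowly missing significance would not establish a sensitive time window.

I would expect all four groups to spend more time in the morphine-paired chamber than in the saline-paired one, by a similar, modest margin, with no systematic trend across 0, 3, 6 and 12 hours. Vehicle-infused rats, which you would need in order to call the preference undiminished, should look much the same. If a deficit did appear, I would check for tissue damage and lingering suppression before attributing it to protein synthesis.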